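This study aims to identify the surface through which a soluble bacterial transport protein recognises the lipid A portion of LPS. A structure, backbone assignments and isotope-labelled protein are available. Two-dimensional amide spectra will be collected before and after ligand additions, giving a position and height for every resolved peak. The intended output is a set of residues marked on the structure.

Peak movements arise when protein exchanges rapidly between free and bound states, and their size follows occupancy by accessible ligand. Rough LPS, the obvious compact choice, can disperse too poorly to move peaks even with detergent. We will therefore use purified smooth LPS, whose O-antigen improves dispersal in water.

1. Additions will begin at 0.1 mg/mL in matched, detergent-free buffer.
2. Each peak height will be divided by its starting height before more is added. Stable ratios will permit progression to about 0.8 mg/mL, or towards 2 mg/mL for weak responses.
3. Domain-wide attenuation, which can occur at 0.2–0.5 mg/mL, will be reported as probable micelle binding with no site assigned.
4. Residues will be selected when √(ΔδH² + (0.14ΔδN)²) exceeds twice the standard deviation of all shifts. Missing peaks will be tabulated separately.
5. We anticipate small shifts without saturation and will estimate no Kd.

Generality beyond one transport system and one LPS preparation is unestablished. We will accept a binding region only if the selected residues cluster on the full assembly.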